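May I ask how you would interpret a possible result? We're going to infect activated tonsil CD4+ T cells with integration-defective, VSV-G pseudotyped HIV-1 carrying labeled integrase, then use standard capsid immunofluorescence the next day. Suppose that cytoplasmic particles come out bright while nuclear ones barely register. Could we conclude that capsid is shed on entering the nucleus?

No. Nuclear capsid that antibodies cannot reach gives exactly that picture, however bright the cytoplasm. Activated CD4+ T cells need two unmasking treatments together, unlike HeLa-derived cells, where either works.

After the virus has entered nuclei, incubate with 15 µM PF74 for 2 hours. Then fix, permeabilize and immerse in ice-cold methanol for 10 minutes. Include a DMSO sample to catch any loss of integrase spots. Study localization, capsid intactness and exposed DNA separately without PF74, as it can affect each. Base your conclusion about capsid loss on the doubly treated cells.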